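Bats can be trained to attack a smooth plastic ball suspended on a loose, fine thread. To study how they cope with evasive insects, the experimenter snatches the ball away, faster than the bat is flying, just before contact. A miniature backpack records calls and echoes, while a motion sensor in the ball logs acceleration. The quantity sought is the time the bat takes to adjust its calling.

It is usual to count from the first acceleration, but the thread tightens and turns the ball before carrying it away, and neither event changes the echo much. On slack rigs, this interval can rival the reaction time itself. Instead, align the echo envelopes from successive calls side by side to display target range against time. Start the clock at the tip of the V, where the closing range begins to open. Keep the accelerometer for grading how hard each pull was, and check that echo strength and range slope stay steady during its lead.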